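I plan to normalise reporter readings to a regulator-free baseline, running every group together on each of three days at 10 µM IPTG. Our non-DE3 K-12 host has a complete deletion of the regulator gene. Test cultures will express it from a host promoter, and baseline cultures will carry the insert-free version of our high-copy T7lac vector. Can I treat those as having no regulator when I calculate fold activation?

Day-to-day drift would be most people's concern, but running all groups together takes care of that.

Your baseline does resemble a risky kind, in which something nominally off stands for nothing at all. Fly neurons supposedly darkened by the repressor GAL80, for example, can stay labelled and be mistaken for other cells. Likewise, a gene in a high-copy T7lac plasmid can give IPTG-adjustable protein above native levels without T7 polymerase, possibly through host transcription. That makes it worth titrating and blotting as a modest source, and unsafe as a blank.

But residual expression needs a gene to express. Your baseline has no coding sequence on either the plasmid or the chromosome, so it cannot make the regulator. Go ahead, divide each test reading by that day's baseline, and summarise the three ratios.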